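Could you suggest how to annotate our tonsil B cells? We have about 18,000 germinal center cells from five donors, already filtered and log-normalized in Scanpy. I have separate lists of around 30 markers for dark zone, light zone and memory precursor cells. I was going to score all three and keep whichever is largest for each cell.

Start with Adjusted Neighborhood Scoring. Scanpy's binned controls fit highly expressed markers badly, shifting each list differently, so similar states can collapse into one label despite separate lists.

Rank genes by mean expression across all five donors together, and exclude markers in the top 50. After removing a list's genes from the ranking, match each marker to the 100 consecutive genes whose average is closest to its mean. Score each cell as the average of marker minus mean control expression. Check that every score centers near zero, then keep the largest.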